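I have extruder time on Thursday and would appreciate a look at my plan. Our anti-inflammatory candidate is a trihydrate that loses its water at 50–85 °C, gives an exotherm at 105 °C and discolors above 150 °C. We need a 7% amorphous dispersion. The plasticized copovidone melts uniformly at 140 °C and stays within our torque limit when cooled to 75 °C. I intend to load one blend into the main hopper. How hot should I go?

Change the feeding order first. Your trihydrate probably turns disordered as it dries, but in one blend it could recrystallize before the copovidone is fluid enough to absorb it.

Melt the carrier, including its plasticizer, at 140 °C in the early zones. Bring that melt down to a measured 75 °C and keep it there through the die. Introduce undried trihydrate from its own feeder into the cooled section, with a 90° kneading block immediately following. The benefit is unproven for your compound, so run an anhydrous control and inspect both by polarized light microscopy.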